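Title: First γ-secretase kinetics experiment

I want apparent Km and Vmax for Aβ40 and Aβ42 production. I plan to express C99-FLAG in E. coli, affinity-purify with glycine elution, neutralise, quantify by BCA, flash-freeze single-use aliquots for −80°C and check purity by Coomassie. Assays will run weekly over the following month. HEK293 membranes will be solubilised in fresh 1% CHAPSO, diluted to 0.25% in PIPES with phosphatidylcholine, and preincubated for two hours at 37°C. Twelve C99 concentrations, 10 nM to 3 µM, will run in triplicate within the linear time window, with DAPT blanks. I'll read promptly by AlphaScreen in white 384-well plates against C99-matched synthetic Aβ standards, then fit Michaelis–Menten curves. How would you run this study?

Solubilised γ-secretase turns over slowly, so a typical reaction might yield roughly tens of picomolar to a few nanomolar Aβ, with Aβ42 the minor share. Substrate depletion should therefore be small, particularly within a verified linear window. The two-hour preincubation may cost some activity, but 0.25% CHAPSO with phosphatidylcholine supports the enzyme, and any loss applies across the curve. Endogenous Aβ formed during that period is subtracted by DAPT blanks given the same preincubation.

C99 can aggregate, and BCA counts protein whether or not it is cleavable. Single-use aliquots avoid repeated thawing, but is this sticky protein the same after freezing and weeks of storage? If it aggregates, less may be cleavable, and the readout could change too. AlphaScreen reports bead proximity, so Aβ caught in a cluster could bring together beads bound to different molecules. Both effects would matter most at low substrate, where the rate depends on available C99 and product is scarce. The plateau could look healthy while the points that set Km are distorted.

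The C99-matched standards handle competition for antibody, but freshly added synthetic Aβ need not cluster like product formed during incubation. Coomassie would miss aggregates that SDS disperses, and triplicates would share the bias. Its size is uncertain, but nothing planned would reliably expose it.

The study should use C99 purified afresh for each weekly run, starting reactions straight after neutralisation and quantification. Before fitting, serially dilute a few real low-substrate reactions and confirm that calculated Aβ multiplied by the dilution factor stays constant.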